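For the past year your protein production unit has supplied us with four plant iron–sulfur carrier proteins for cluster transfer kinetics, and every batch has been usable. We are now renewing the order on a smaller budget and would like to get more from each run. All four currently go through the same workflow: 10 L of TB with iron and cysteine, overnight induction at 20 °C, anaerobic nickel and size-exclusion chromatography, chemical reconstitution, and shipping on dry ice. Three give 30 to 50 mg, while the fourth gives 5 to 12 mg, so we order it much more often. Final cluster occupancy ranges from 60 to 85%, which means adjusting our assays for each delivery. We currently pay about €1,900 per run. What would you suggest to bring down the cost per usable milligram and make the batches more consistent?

I would put the development effort into the fourth protein and standardise reconstitution for all four. At €1,900 per run, the three good producers cost about €40 to €65 per milligram, while the fourth costs €160 to €380, so most of the savings lie there.

First, we should find where that protein is lost, using batch records and a gel of whole cells, soluble extract and column fractions. If it is insoluble, we would check that the transit peptide has been fully removed, then try a cleavable SUMO or MBP fusion and induction at 16 °C. Weak expression calls for codon optimisation or a strain supplying rare tRNAs. If it precipitates during reconstitution, slower iron addition at lower protein concentration should help. A screen in 50 mL cultures, confirmed at 1 L, avoids risking a full run. Reaching 25 mg would bring it to €76 per milligram.

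If it precipitates during anaerobic purification, we would split a pellet and purify half in air. This suits some carriers but can alter the cluster's type or binding site in others, so we would compare UV–visible spectra before reconstitution. If they match, we would choose whichever gives more soluble holoprotein, and otherwise stay anaerobic. If only air works, the cluster type needs an independent check, such as whole-cell Mössbauer. Reconstitution and your transfer assays should remain anaerobic.

For consistency, we would start with fully reduced protein at 50 to 100 µM, test about one to two times the theoretical iron and sulfide requirement, and fix the best conditions for each protein. Fresh sulfide stocks, following absorbance to a plateau, and running size exclusion after reconstitution all help. If occupancy still varies, enzymatic reconstitution with IscS is often cleaner, and anaerobic ion exchange may separate apo from holo protein. Expression in a strain with enhanced cluster assembly is also worth including in the screen, since it might eliminate reconstitution.

The simplest immediate change is to make six to twelve months' supply in one campaign and pool it, giving you one occupancy value per protein and fewer setup and shipping costs. Store single-use aliquots in liquid nitrogen. If the fourth remains stubborn, processing 20 to 30 L in one purification should still lower its cost.

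Send us your annual requirements so we can quote per milligram of holoprotein, and keep some current material to check that any new preparation gives the same transfer rates.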